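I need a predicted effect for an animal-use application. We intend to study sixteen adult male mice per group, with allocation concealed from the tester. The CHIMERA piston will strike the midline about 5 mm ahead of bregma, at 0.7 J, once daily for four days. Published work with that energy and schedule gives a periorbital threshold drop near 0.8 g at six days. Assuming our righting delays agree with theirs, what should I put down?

Group size is what a committee would question first, but sixteen should be ample for a drop as large as the one you quote.

My concern is whether that number belongs to your experiment. It is being transferred on the strength of equal dose and an equal immediate reaction, with no match on location. Different consequences of a blow can depend on different tissues, so some travel well between sites and others don't.

Loss of consciousness travels well here, and you can expect righting to be delayed by roughly 50 seconds. Facial sensitization does not. The 0.8 g figure applies to impacts over bregma, which may better engage innervated sutures and vessels or move the head differently, though nobody has established why. Using it would greatly overstate your effect and your statistical power.

For the plan as it stands, put down near-sham thresholds, with a drop of perhaps 0.1 g that you are unlikely to detect. The evidence is sparse, and it doesn't exclude changes on other days or spontaneous pain. If you need allodynia, amend the application to center the impacts over bregma, keeping the energy and schedule. Specify external landmarks for head position and an ink check of the contact point. Then predict a clear drop, and include a bregma-versus-sham pilot on your rig to set the final animal numbers.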